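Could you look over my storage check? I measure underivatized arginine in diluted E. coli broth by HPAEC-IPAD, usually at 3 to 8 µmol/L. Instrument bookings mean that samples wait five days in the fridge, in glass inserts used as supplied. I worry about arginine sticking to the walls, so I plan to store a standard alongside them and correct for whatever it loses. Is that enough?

Test for added signal first. Unwashed glass produces a peak that merges with barely retained arginine and grows in the fridge, so your standard could hide a loss or even read higher.

Refrigerate pure water in those inserts for five days, then inject it beside freshly filled ones. Express each peak as apparent arginine, b, using standards in polypropylene. It may reach a couple of µmol/L, though evidence across suppliers is lacking. Unless your concentrations exceed 20b, expect errors of 5% or more, and move samples, standards, and blanks into polypropylene.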